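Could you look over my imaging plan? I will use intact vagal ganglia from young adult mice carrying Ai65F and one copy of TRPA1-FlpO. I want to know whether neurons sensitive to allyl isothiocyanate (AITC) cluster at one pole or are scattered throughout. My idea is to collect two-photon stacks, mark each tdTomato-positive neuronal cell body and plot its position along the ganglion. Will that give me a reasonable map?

Yes, it will. The deciding detail is that you are working in intact vagal ganglia. There, this cross labels nearly all AITC-responsive neurons, and roughly 80 to 90 percent of labeled neurons respond, so red cell bodies are a good stand-in for the population you want.

My answer would change for dorsal root ganglia, where the same genotype leaves most responders unlabeled and a map would need an independent assay. It would also change if you followed the nerve into the gut or trachea, where Ai65F can make blood vessels red without Flp. Scoring neuronal cell bodies inside the vagal ganglion involves neither difficulty.

Orient every ganglion the same way, image through its depth with consistent settings, and mark each red soma once. Express position as a fraction of ganglion length, and compare that distribution with the distribution of all neurons so that a thick region doesn't pass for a cluster. Summarize the result by mouse.

Go ahead and build the map from tdTomato as you proposed.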